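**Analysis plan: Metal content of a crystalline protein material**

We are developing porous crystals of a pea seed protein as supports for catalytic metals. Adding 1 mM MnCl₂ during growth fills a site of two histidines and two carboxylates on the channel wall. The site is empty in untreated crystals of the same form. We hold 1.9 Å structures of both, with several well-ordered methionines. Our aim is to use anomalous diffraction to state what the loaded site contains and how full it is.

We will measure the site across the edges of manganese, zinc and every other metal detected by fluorescence. Zinc from reagents, labware or the protein generally binds these ligands more tightly than manganese and could dominate even though loading requires MnCl₂. Manganese data alone would not exclude this, since a half-zinc site still gives a roughly threefold jump.

1. We will record emission spectra at about 12 keV from loaded and untreated crystals. These list candidate metals without locating them.
2. We will scan each candidate's edge, always including zinc. One loaded crystal will supply low-dose data at 6.50 and 6.60 keV for manganese, 9.60 and 9.70 keV for zinc, and 7.07 and 7.17 keV if iron appears.
3. We will calculate anomalous difference maps with common phases and resolution. Because heights in σ depend on noise, we will normalize to ordered sulfurs using A = f″(S) × site peak / mean sulfur peak.
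4. We will fit the occupancies q in A ≈ q(Mn)f″(Mn) + q(Zn)f″(Zn), using the values below and adding tabulated terms for any other metal.

| Energy (keV) | f″(Mn) | f″(Zn) | f″(S) |
|---|---|---|---|
| 6.50 | 0.5 | 1.0 | 0.8 |
| 6.60 | 3.9 | 1.0 | 0.8 |
| 9.60 | 2.1 | 0.5 | 0.4 |
| 9.70 | 2.1 | 3.9 | 0.4 |

5. We will grow the same crystal form with 10 µM ZnCl₂ alongside 1 mM MnCl₂ and check that zinc's relative signal rises.

Jumps at more than one edge will be reported as mixed loading. We will assign manganese alone only if adequate data show no competitor's jump, and incomplete data will leave the assignment provisional. Occupancies will be rough, because sulfur peaks are weak and B-factors differ. These measurements will not identify the source of any zinc.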